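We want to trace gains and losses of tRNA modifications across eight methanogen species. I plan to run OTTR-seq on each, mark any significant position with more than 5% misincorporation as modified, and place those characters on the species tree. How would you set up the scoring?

Your mismatches will come from both modifications and background. In archaeal tRNA, G/C positions lacking known modifications often reach significance above 5%. If that excess is ordinary copying error, your tree could acquire fictitious gains.

For each species, check by base how often established unmodified positions pass your rule. Where G/C passes clearly more than A/U, start by requiring over 10% for G/C and 5% for A/U, with adjusted p < 0.05. Build the reconstruction on those calls, coding weaker significant sites as unresolved candidates.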